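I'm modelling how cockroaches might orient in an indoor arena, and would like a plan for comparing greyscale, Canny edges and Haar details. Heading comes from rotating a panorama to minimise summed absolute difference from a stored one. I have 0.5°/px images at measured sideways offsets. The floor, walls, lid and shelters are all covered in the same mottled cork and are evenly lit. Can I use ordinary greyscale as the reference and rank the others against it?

Yes, you can. Greyscale becomes an unfair reference when bright sky stands behind dark objects, probably because those large differences make the match follow nearby silhouettes. Outdoors, you would zero the sky before comparing. Your views contain evenly lit cork in every direction, including overhead, so there is no such bright region and nothing to mask.

Run ordinary greyscale, Canny edges and first-level vertical Haar detail magnitudes at 0.5, 1, 2 and 4°/px. Try horizontal details at the coarser settings too. Use the same stored views and offsets throughout.

Call a heading error above 22.5° a failure, and report the offset at which 10% of locations fail. Check that the order survives other error thresholds. Then repeat with 5° and 10° of pitch and roll, and with an object blocking part of the view, since the winner can change with conditions.

All three may do well indoors, though evidence there is thin. If an encoding reliably beats greyscale in your measurements, you can report it as better than pixel intensities in this arena.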